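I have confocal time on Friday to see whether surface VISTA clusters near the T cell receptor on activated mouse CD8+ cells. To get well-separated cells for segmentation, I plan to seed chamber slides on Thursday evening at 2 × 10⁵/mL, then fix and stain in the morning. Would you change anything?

Spread the cells out only just before fixation. Below approximately 3 × 10⁶/mL, these blasts lose surface VISTA within a day, sometimes within hours, so your overnight step could leave nothing to image.

Hold them in a 96-well plate at 6 × 10⁵ or more live cells per 200 µL. On Friday, dilute, let them attach briefly to coated glass, and fix promptly. The density figure comes from a single lab, so check aliquots by flow against an isotype on both days. Dim images after a sparse night would not show that activation turns VISTA off.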